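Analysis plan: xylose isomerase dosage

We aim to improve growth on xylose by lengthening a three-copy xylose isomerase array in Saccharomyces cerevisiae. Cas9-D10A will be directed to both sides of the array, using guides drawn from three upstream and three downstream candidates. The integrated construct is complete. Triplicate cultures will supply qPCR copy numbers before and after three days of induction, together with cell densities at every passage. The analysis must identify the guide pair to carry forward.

Copy gains arise when forks broken at nicks restart out of register, and the two flanks do not contribute independently. Two strong nicks may underperform or fail, while a nearly inactive guide may multiply a strong one's effect. We will therefore measure every guide alone in the completed construct, as (final copies − initial copies) / generations, against a no-guide control. The strongest will be paired with moderate and weak opposite-flank guides, starting near a third to half of its rate. Because evidence is sparse and no optimal ratio is established, the highest measured pair rate will decide.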